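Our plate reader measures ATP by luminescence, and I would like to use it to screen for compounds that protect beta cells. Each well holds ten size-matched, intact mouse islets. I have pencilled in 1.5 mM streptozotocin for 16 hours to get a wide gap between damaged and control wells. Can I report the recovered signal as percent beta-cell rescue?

Whole-well ATP comes from every living cell type, and streptozotocin spares non-beta cells only over a narrow range. Expect 1.5 mM to kill almost everything, so recovery would not specifically mean beta-cell rescue. Selectivity near 1 mM is provisional, so titrate 0.5, 1.0 and 1.5 mM against vehicle. Analyse dispersed islets plus supernatant by cytometry, using a beta marker and viability dye. Calculate each type's survival as its live share of all cells, including dead ones, relative to vehicle. Screen where only beta survival drops, and confirm hits the same way.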